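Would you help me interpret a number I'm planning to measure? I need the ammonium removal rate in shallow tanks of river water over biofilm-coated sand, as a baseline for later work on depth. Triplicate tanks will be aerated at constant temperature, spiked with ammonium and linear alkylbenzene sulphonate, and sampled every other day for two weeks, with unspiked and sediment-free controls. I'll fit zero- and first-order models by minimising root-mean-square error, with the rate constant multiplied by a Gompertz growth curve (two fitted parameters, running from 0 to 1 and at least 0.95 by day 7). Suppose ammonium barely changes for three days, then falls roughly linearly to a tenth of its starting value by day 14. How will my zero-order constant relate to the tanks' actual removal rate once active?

Let's write the model as dC/dt = −kG(t), where G is the Gompertz curve. Since G levels off at 1, k is the fully active rate. G is at least 0.95 by day 7, so we have a week of data fixing that slope, with little room for k to trade off against the lag parameters.

Now we can ask what else the materials do. The air supplies oxygen, but also strips ammonia and evaporates water. The sand and tank walls carry biofilm, but can also adsorb ammonium. To distort our reading, these effects would need to rival a loss of roughly 8% of the starting concentration per day. Sorption and stripping should be evident early, when ammonium is highest, yet we see almost no change for three days. The sediment-free controls check stripping further, and tracking the water level covers evaporation and sample withdrawal.

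The detergent could also inhibit nitrifiers or feed competing heterotrophs, contributing to the lag. However, G absorbs that delay, and the steady later decline suggests no large continuing change in activity. Any persistent effect is part of these tanks' actual rate.

So our zero-order constant should closely match the actual net removal rate once active, with no further lag correction. We expect roughly 0.9 times the starting concentration divided by 11 days, or 0.08 times the starting concentration per day. It applies to these detergent-spiked conditions, and multiplying by water volume over bed area gives us the areal rate for the later depth work.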